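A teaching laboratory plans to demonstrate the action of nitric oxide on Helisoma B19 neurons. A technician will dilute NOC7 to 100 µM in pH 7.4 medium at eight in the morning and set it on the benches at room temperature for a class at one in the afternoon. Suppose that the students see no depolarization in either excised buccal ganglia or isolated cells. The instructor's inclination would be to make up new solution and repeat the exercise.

The instructor is right. Nitric oxide synthase in the ganglion becomes the suspect when a dose depolarizes isolated B19 cells yet fails in the tissue. In that case, inhibiting the enzyme uncovers the response. This class would have no working dose in either preparation, and the timetable supplies a sufficient reason.

NOC7 starts releasing NO as soon as it enters neutral solution. At room temperature and pH 7.4, its half-life is about 10 minutes. Five hours amounts to 30 half-lives, leaving roughly one billionth of the original donor, and the released NO is lost to air and oxidation. No pretreatment of the ganglia can make a spent solution work.

The technician should prepare a fresh alkaline stock, keep it cold, and have students dilute it into medium immediately before each application, checking that the final pH is unchanged. Isolated cells are the best first test because they should depolarize by a few millivolts with active donor. The class should repeat the exercise with newly diluted NOC7, beginning with those cells.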